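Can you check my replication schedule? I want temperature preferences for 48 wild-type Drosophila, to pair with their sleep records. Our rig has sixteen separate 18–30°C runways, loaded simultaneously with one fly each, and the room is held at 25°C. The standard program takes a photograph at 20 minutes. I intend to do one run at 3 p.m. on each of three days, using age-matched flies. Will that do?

Long trials on individuals often cause trouble, because the waits add up and subjects end up being measured at different points in a daily cycle. On a single runway, your 20 minutes would send later flies into hours when they prefer warmer temperatures. There, it pays to know that a lone fly settles in about three minutes, and that one reading then serves about as well.

But the trouble requires a queue, and your sixteen flies start together. Every animal in the study will be read at 3:20 p.m., so trial length creates no time-of-day difference among them. An earlier photograph would give much the same values and save just seventeen minutes a day. Keep the standard program and do your three runs.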